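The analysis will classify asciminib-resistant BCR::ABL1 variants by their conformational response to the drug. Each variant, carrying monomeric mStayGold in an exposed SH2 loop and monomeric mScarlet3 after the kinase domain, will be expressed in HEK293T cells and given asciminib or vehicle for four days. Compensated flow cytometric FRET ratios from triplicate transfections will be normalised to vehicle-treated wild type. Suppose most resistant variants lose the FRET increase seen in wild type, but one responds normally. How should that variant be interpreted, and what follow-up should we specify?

Your sensor reports the arrangement of the SH2 and kinase domains, which is a step short of catalytic inhibition. A variant could therefore bind asciminib and change shape while retaining enough activity to confer resistance.

The two fluorescent proteins could distort regulation, but to explain this result they would have to restore a drug response specifically in this variant. With wild type responding and most resistant variants failing to, the sensor is behaving as intended, so I think that unlikely.

Dose matters more. A concentration well above that needed to saturate wild type could conceal a severalfold loss of potency, enough to cause resistance at lower exposure. Also, since everything is normalised to vehicle-treated wild type, check the increase against the variant's own vehicle value, so that a high baseline isn't mistaken for a response.

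I would classify it as resistant with a retained conformational response at the tested dose. It very likely still binds asciminib and is a candidate for resistance in which closing is uncoupled from inhibition. The result does not make it drug-sensitive. Specify parallel asciminib titrations of FRET and kinase output, such as phospho-STAT5 and ABL autophosphorylation, at matched expression and including a short exposure. Confirm resistance with the untagged variant in a Ba/F3 growth assay. A right-shifted FRET curve would indicate weaker binding or less favourable closing, whereas a normal curve with persistent signalling would support uncoupling. If signalling and growth are both inhibited normally, revisit the original resistance assignment.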